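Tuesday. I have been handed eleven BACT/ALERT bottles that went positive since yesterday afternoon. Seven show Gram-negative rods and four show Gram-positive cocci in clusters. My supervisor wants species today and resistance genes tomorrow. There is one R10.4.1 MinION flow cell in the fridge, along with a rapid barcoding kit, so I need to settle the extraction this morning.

My instinct is to get rid of the blood cells, but what would that buy? The bacteria have multiplied enough that I expect a human fraction, h, of just 0.3–0.4. Flawless depletion gives 1/(1−h), so about 1.6 times the microbial data. It could also leave impurities that wreck my only flow cell. That harm isn't certain, but the reward is too small to gamble on.

So I will put 1.5 mL of each untouched broth through BiOstic Bacteremia, inhibitor removal included, with a blank as sample twelve. After fluorometry I will check the patient extracts for A260/230 of at least 2.2 and A260/280 of at least 1.8. Anything short gets 1.8× AMPure XP, and stays out if it misses again.

Then I will barcode 200 ng each, load with adaptive sampling off, and watch the pores. Software can strip the human reads and tell me the real h.

Species should emerge in about an hour. For 25× coverage, I will allow 20 hours in case the rods are Enterobacterales. Routine identification and susceptibility testing continue regardless.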